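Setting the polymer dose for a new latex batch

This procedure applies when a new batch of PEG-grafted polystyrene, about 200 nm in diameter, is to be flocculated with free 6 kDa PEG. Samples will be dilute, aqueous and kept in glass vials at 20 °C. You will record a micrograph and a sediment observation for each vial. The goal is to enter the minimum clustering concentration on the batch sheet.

Clustering appears to take perhaps 40–50 times more mass of 2–8 kDa PEG than of 100 kDa PEG, which works at a few mg/mL. A series near the long-chain dose may therefore show nothing.

1. Prepare 6 kDa PEG at 300 mg/mL, so that equal-volume mixing can reach 150 mg/mL.
2. Make vials at 15, 40, 80 and 150 mg/mL. This breadth matters most, because the exact onset is unknown.
3. Use the working latex concentration throughout, since it affects onset.
4. Include a polymer-free vial to reveal spontaneous clumping, and 100 kDa PEG at 1, 3 and 6 mg/mL to show that the batch can flocculate.
5. Maintain 20 °C for up to two weeks, as the controls can equilibrate slowly.
6. Record both microscopy and sediment, because clusters may form without settling.
7. Dilute flocs below onset to check reversibility.
8. If only the 100 kDa vials respond, try a stronger stock and up to about 300 mg/mL. Otherwise, narrow the spacing around the lowest clustering dose and enter the refined value on the sheet.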